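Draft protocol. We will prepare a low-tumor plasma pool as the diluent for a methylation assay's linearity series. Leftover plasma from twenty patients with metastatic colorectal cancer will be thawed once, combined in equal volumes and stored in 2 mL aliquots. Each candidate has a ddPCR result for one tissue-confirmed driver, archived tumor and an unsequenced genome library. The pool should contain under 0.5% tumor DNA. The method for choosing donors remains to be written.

Comments. The tempting shortcut is to certify each ingredient by one missing marker. That leaves everything else unexamined, and in a mixture one wrongly cleared ingredient spoils the rest.

Here, ddPCR negativity puts no ceiling on tumor fraction. One donor at 20% would contribute 1% to the pool, assuming equal DNA concentrations, and make the assay seem to overread at low concentrations of tumor DNA. Screening with ichorCNA can reveal such a donor, but cannot certify 0.5%. It sometimes plateaus near 5%, even at 6× with low-purity settings, and often gives zero when tumor variants are detectable. Please add these steps.

1. Sequence the ddPCR-negative candidates individually before pooling.
2. Measure the ichorCNA floor with healthy samples kept out of the reference panel and patient samples independently known to have low burden.
3. Exclude candidates well above that floor as plausibly tumor-rich, and compare their profiles with the archived tumors.
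4. Treat the rest, including zeros, as unquantified, and confirm that they meet the target by deep sequencing of several tumor variants before combining them.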